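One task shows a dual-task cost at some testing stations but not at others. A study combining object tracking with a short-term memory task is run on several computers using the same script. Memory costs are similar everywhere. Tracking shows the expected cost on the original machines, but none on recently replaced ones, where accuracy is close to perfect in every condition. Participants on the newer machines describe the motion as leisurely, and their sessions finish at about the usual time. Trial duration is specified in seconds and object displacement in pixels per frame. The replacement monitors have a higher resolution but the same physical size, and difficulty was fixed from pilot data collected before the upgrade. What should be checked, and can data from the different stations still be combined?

The objects are almost certainly moving more slowly on the new monitors, putting tracking at ceiling and hiding the cost. Smaller pixels mean less distance per frame, so going from 1920 to 3840 pixels across halves the physical speed. Sessions still finish on time because trials are timed in seconds.

Also check the actual frame rate. A 4K monitor on an unsuitable cable can default to 30 Hz, or the graphics card may drop frames, and either would slow the motion further. To tell these apart, log frame intervals during a dual-task trial on an old and a new station, and measure a line of known pixel length with a ruler. Pixels per frame times frames per second times centimetres per pixel gives the speed, and at 57 cm, one centimetre is about one degree. Compare object size, arena size and the memory stimuli too, and record the display scaling settings before changing anything.

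For the fix, specify sizes in degrees and speed in degrees per second, update positions by elapsed time, and hold viewing distance constant. Running the new monitors at the old resolution and refresh rate is a reasonable stopgap if the image fills the same area. Pilot a few people to confirm that accuracy matches the old stations. If it stays high, staircase each person's speed to about 75 to 80% correct on tracking alone, and treat that as a new version of the task.

I wouldn't pool the existing tracking data, because no covariate or rescaling can recover a cost hidden by ceiling. Use the original stations for the main analysis, report the others separately, and replace those participants, excluding by station rather than by score. The memory data can go into a secondary analysis with station type and its interaction with condition, bearing in mind that the tracking load differed. Data collected once the displays are matched can be combined with the originals.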